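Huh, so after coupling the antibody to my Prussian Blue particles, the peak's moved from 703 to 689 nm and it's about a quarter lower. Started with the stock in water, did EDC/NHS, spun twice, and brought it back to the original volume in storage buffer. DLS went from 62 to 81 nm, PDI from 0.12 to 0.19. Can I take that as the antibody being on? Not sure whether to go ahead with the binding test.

Not yet, but I'd go ahead with the binding test, since it will give you much better evidence. If your storage buffer is near pH 7.4, that alone could explain the shift and most of the drop. Prussian Blue's band reversibly blue-shifts and weakens within seconds of moving there from mildly acidic water. To check, dilute the original stock equally into water and storage buffer and read immediately. Any further shortfall in your conjugate is probably loss over the two spins. A 19 nm increase fits an antibody layer, although slight aggregation could also produce it and would explain the higher PDI.

For the test, I'd do the following:

1. Compare an antigen surface with one carrying only blocker. A nitrocellulose dot blot is enough for a first look.
2. Add a spot of secondary antibody against your antibody's host species. Blue here but not on the antigen suggests the antibody is on but inactive or poorly oriented.
3. Run particles coupled to BSA or an irrelevant IgG at matched absorbance in the same buffer, to check for nonspecific sticking to the antigen.

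If binding fails, take particles through the same procedure without antibody. A similar size increase points to aggregation, so try gentler spins. For poor coupling, use fresh EDC in MES at pH 5.5 to 6, and make sure the antibody stock is free of Tris, glycine and BSA.

Prussian Blue also degrades in alkaline conditions, and over hours to days even at pH 7.4. If the peak keeps falling from its first reading in buffer, store at about pH 6.5.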